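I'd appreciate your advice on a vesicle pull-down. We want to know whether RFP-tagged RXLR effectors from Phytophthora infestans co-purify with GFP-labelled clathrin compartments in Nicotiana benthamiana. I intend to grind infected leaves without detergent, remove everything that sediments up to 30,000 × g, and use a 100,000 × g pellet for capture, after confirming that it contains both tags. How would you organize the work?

Make the 30,000 × g pellet your main sample. It gives substantially more co-purified effector than the one you propose, although both would pass your check for the two tags. It could be that the effectors sit in bigger compartments, or that harder pelleting leaves vesicles less fit for capture.

On the first day, filter the extract and remove debris at 1,000 × g for 10 min, followed by 16,000 × g for 40 min. Centrifuge the supernatant at 30,000 × g for 1 h. Resuspend the sediment, pre-clear it for 1 h on 20 μL of control beads, and transfer the unbound material to 20 μL of anti-GFP beads overnight at 4 °C. Treat a sample containing an extracellular RFP fusion identically.

On the second day, wash, elute and blot. Look for retained clathrin and effector, with no detectable extracellular control or ER, Golgi and chloroplast markers.

The 100,000 × g pellet is useful for a complete inventory, but for your question, put the 30,000 × g material on beads first.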